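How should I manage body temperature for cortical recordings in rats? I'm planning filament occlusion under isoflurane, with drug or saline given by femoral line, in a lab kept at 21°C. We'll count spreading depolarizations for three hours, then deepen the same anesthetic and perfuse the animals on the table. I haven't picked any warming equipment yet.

Best answer: An ordinary feedback pad with a rectal probe will do.

Your setup resembles those in which a variable is held steady during a procedure and then left to a regulator that hasn't recovered. In survival surgery, rats moved from a 37°C pad into 21°C cages can drop to around 34.5°C about 45 minutes after waking. Temperature regulation probably stays weak after the isoflurane has gone, and fever from the stroke can't be relied on to compensate.

For that to happen, though, the animal has to leave its heat source. Yours stay anesthetized on the table until perfusion, so there is no recovery period to manage. Set the pad to hold 37°C from induction, secure the probe, note the readings as usual, and leave it running until you perfuse.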